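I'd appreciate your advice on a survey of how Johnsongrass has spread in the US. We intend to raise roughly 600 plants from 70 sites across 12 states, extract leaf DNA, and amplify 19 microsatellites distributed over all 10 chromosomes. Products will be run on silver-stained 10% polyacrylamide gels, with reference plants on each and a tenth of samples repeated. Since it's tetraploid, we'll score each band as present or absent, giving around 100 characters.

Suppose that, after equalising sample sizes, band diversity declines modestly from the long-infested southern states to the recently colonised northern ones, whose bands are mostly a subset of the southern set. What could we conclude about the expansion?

My first question is whether selection could produce this pattern, since northern winters surely favour particular genotypes. But microsatellites are mostly neutral, and these 19 span all ten chromosomes. Selection would have to strip variation from many of them together to create the overall gradient. Selfing and rhizomes do extend linkage, but one or two affected loci are far more plausible, and dropping each locus in turn would reveal their influence.

I also wonder about scoring a tetraploid by presence and absence. That hides dosage and blurs allele frequencies, but it would need to miss bands preferentially in northern plants to invent this trend. With reference plants and repeats, that seems unlikely, and founder events chiefly remove rare alleles, which band counts capture well.

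I would therefore conclude that the pattern, together with the known invasion history, supports northward expansion from established southern populations with mild founder effects. The modest loss suggests that founders were fairly numerous or that gene flow continued, and the scarcity of uniquely northern bands gives little sign of a major, genetically distinct introduction there. I wouldn't infer exact routes or source states from nestedness alone, or whether northern plants have adapted.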